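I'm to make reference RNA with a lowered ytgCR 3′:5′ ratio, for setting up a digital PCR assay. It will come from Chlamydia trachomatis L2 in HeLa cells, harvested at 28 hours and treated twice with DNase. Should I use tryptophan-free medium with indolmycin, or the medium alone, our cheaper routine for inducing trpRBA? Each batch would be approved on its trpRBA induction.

Genomic DNA could flatten the ratio, but the double digestion should deal with that. What bothers me more is approving a treatment by one response when I need another. Responses have their own thresholds, and an input ample for the easier one can leave the harder at background. In fly gut stem cells, weak Notch signalling turns on one reporter gene while the standard reporter shows nothing.

My easy responder is trpRBA, whose repression probably lifts with a modest shortage. Polarity, the loss of downstream transcript, probably needs a severe lack of charged tRNA, which leftover host tryptophan may prevent. I could fill the freezer with approved RNA that has an ordinary ratio.

Medium alone can induce trpRBA about 100-fold without polarizing ytgCR, so that approval test has to go. I'll use 120 µM indolmycin in tryptophan-free medium from 8 to 28 hours after infection, beside replete and tryptophan-free vehicle cultures. A batch passes only if ordinary RT-qPCR shows a fall in ytgD:ytgA, a known polarity response, and in the ytgCR ratio itself.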